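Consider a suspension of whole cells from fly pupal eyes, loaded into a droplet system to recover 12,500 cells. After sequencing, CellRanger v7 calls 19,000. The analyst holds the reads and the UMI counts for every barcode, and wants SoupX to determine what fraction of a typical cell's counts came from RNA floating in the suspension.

An immediate estimate could overshoot severalfold. A cluster with N UMIs and contamination ρ contains ρN ambient UMIs. Markers it never expresses, forming share s of ambient RNA, contribute m = ρNs counts. Hence ρ = m/(Ns). Empty droplets give m ≈ Ns, so ρ ≈ 1, and calling them cells can pull the estimate upward.

Having little RNA, they form a low peak on a log-UMI histogram. If one appears, rerun with `--force-cells=15000`, modestly above expectation. Go higher if the peak vanishes, lest real cells be lost. Cut at this library's trough, sparing groups with distinctive markers, then recluster and estimate ρ.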